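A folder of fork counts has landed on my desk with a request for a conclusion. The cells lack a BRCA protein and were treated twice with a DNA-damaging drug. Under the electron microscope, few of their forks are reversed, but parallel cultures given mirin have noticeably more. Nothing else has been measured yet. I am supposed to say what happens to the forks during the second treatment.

I can think of two histories that end in these counts. Forks may have reversed and then been degraded by MRE11. Alternatively, the first treatment encouraged PRIMPOL repriming, and forks seldom reversed until mirin disturbed that route. The redirection is hypothetical, but mirin can reduce detectable gaps, so I cannot treat it as neutral. Today I can write only that reversal is mirin-sensitive.

To go further, I chiefly need matched DNA fibers to measure degradation, using a single challenge as the positive control, and mirin-free reversal counts in BRCA-proficient cells treated once or twice. Those cells preserve the reversed forks they make.

Short tracts that recover with mirin would favor the first history. Intact tracts would exclude extensive degradation, and lower reversal in twice-treated proficient cells, together with more gaps, would favor the second.

I will therefore also count internal daughter-arm gaps, ignoring the junction, and verify them with S1 nuclease. If repriming is the explanation, depleting PRIMPOL should bring degradation back.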